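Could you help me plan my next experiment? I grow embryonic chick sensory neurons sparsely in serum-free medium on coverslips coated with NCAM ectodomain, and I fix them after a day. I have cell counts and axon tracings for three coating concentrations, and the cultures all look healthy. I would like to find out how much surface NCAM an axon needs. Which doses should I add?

Normally you would widen the coating series, but glass itself supports growth, apparently through proteins the cells shed, and this can hide NCAM's effect. Switch to hexagonal gold nanodot arrays spaced 30–140 nm apart. Block the intervening glass with polyethylene glycol (PEG), then tether NCAM by a membrane-proximal His tag to nickel-loaded thiol-nitrilotriacetic acid on the dots. Assuming one molecule per dot, spacing now sets your dose. Experience differs between labs, so test bare glass for background growth and confirm that PEG alone stays essentially cell-free all day.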